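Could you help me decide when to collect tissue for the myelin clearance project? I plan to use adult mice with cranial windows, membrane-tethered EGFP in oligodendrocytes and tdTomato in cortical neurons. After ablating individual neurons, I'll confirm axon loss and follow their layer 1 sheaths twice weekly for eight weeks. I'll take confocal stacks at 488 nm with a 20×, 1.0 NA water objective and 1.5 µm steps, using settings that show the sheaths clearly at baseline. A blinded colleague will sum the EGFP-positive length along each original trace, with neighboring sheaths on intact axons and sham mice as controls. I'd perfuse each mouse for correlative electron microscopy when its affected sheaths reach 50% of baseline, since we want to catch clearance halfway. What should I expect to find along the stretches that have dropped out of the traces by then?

The EGFP in your sheaths marks membrane, but it also reports on the cell supplying it. A bulky tag on the cytoplasmic face tends to be excluded from compact myelin, so much of your signal probably comes from the tongues, paranodal loops and outer surface. If an oligodendrocyte withdraws its cytoplasm or disconnects from a sheath, that signal could disappear while the very stable compact wraps stay put. EGFP also dims in acid, so myelin swallowed by microglia can go dark well before it is digested.

Your 488 nm light adds to this. Neighboring sheaths and shams should reveal general bleaching, light damage and window clouding, so I'm not worried about those. But connected sheaths can replace bleached protein and disconnected ones cannot, so your controls could stay bright while abandoned sheaths fade. The same light weakly excites tdTomato, and any leakage into the green channel would vanish with the axon. A normal green bandpass makes that minor, and it would show as a drop coinciding with axon loss.

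The axon also holds the sheath open. Once it goes, the tube may collapse or fold, and settings that showed it well at baseline may miss a thin, dim remnant. With 1.5 µm steps, you can't distinguish that from an empty site, and blinding won't help your colleague see it.

So I'd expect a mixture along the missing stretches, with some truly cleared, some containing debris inside glia, and some still holding collapsed or empty myelin. I'm fairly confident that fluorescence loss will tend to run ahead of removal, though I can't tell you by how much. Perfusing every mouse at 50% risks sampling well before clearance is halfway, and sheaths that stay connected may not reach that mark in eight weeks.

I would collect at fixed times, provisionally two, four and eight weeks after confirmed axon loss, and let electron microscopy of both bright and dark stretches establish how much myelin remains. Run two or three mice first and examine their dark stretches, so you can shift those times before committing the cohort.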